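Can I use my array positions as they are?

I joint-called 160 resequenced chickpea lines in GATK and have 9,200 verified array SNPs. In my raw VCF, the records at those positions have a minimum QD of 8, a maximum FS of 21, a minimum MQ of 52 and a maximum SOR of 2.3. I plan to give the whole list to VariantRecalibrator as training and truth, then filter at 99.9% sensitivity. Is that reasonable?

Best answer: Yes, use the whole list. Verified markers cause trouble when some are poorly called in your own reads. The model then learns from bad sites, and a high-sensitivity tranche lowers its cutoff to keep them, letting artifacts through. Such markers typically show QD < 2, FS > 60, MQ < 40 or SOR > 3. Your worst values are comfortably within all four limits, and they come from the very callset you are filtering, so there is nothing to remove. Recalibrate the raw calls and apply the 99.9% tranche as planned.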